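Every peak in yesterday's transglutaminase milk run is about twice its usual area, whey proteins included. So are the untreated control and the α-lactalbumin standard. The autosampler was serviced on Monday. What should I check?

Check the injection volume first. The autosampler is most likely delivering about twice what it used to, since the standard doubled along with the samples. That also rules out the transglutaminase as the cause.

I'd work through these in order:

- Compare the injection volume in yesterday's sequence and method with an older run. A test setting may have been left in place, in which case just restore yours.
- Check that the installed syringe and loop match the sizes in the software, and read the service report for replaced parts. A syringe twice the configured size draws double, and a larger loop delivers more in full-loop mode. Correct the configuration or refit the original part, and confirm the injection mode hasn't changed.
- If those are right, look at the detector. Moving from 220 to 214 nm raises protein response substantially, as would a longer flow cell or a changed output scale.
- If retention times are also later, measure the flow, because halving it roughly doubles UV areas. Normal retention times rule this out.
- If the standard was prepared alongside the samples, check for a shared dilution mistake.

The quickest way to separate these is to reinject a properly stored standard prepared before Monday. A doubled area points to the instrument, while a normal one points to yesterday's preparation or sequence. To confirm the volume, weigh a capped vial of water before and after ten injections. Ten 20 µL injections should remove about 200 mg, although some loop-filling modes draw extra.

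Yesterday's results are probably usable if you calculate them against the standard or control from that same run. First check that the biggest casein peaks aren't flattened or broadened, and that a twofold dilution of the control gives half the area. If it doesn't, rerun at the correct volume, because a saturated control peak would make casein loss look smaller than it is.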